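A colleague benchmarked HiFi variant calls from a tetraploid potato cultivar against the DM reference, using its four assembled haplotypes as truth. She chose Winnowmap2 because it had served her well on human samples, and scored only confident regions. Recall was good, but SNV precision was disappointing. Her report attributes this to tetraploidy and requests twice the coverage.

Dosage uncertainty mainly spoils genotypes. False alleles suggest reads from sequence DM lacks, which can map confidently inside trusted regions and cost more accuracy than ploidy does. Extra coverage could make that worse.

She should first simulate 10-fold and 30-fold reads from her haplotypes, keep those originating mostly in regions that are one-to-one in all four, and compare filtered with unfiltered calls. Restored precision would confirm mismapping.

She should also expect higher F1 from minimap2, because the tie in humans does not carry over to divergent plants. That ranking is provisional, so she should measure the gap.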